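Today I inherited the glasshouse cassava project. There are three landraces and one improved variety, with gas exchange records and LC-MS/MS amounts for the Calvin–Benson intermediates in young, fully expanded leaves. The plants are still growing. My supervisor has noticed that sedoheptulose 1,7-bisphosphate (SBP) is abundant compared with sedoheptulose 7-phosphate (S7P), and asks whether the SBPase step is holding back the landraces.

First I have to find out how much of this SBP is actually turning over. Cassava can carry a large portion that never labels in ¹³CO₂, roughly doubling the ratio and making SBPase look more restrictive than it is. Whether that is sequestered SBP or another substance with the same analytical signature is unresolved. Good calibration would miss both. Differences among genotypes are untested, so I can't count on the error cancelling.

Here is my order of work.

1. I'll supply all four genotypes with humidified air containing ¹³CO₂ at ambient concentration, keeping their usual light and temperature. I'll freeze-clamp a series from ten seconds to sixty minutes without shading the leaf, and collect unlabelled controls.

2. I'll quantify every isotopologue of SBP, S7P and the other intermediates, remove the natural ¹³C contribution, and compute enrichment as E = Σ(i × mᵢ)/n. Here mᵢ is the fraction with i labelled carbons and n is the carbon count.

3. The deciding step is comparing plateaus. Most intermediates should reach about three-quarters enrichment or more. If SBP joins them, its total is usable. If it stalls while its own product, S7P, labels strongly, some signal lies outside the cycle. If everything is low, I'll check the gas supply and whether the leaves were photosynthesising.

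4. I'll estimate each active fraction as f ≈ 1 − m₀ at the plateau, checking it against E divided by the enrichment of well-labelled intermediates. Then I'll tabulate (SBP × f_SBP)/(S7P × f_S7P) next to the uncorrected ratio. This is a reasoned estimate that needs the active pool fully replaced and the remainder untouched.

5. Using leaves harvested under similarly limiting light, I'll compare profiles by fresh weight, chlorophyll, protein and share of measured carbon. None of these fixes the ratio, so I'll rerun each without SBP and keep the findings that hold both ways.

If the landraces still have higher ratios, I can suggest a shifted enzyme balance. Saying SBPase holds them back would take assimilation measurements after changing its activity.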